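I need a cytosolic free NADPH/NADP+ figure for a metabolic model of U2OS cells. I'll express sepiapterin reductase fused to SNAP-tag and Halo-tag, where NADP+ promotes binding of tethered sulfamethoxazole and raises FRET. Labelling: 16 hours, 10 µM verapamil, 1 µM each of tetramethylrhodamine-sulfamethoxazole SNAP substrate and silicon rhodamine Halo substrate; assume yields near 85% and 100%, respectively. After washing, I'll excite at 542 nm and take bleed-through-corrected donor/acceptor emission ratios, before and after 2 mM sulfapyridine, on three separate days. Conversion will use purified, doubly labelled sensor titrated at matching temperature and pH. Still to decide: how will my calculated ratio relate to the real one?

NADP+ and NADPH compete for the reductase, but only NADP+ supports sulfamethoxazole binding and closure, so FRET reports their free ratio. Sulfapyridine displaces the tether and supplies an open-state reference in the same cells.

About 15% of sensors will carry only acceptor. Could they distort the emission ratio? They have neither donor nor tethered ligand, so they contribute essentially through direct excitation. At 542 nm, silicon rhodamine absorbs only a few percent as strongly as tetramethylrhodamine. With roughly one such molecule per six complete sensors, that adds around 1% or less to the total excitation, and the same small background is present in the sulfapyridine reference. This is too little to matter for the model.

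My calculated ratio should therefore be a good estimate of the real cytosolic free NADPH/NADP+, with no correction for labelling yield. I'll normalise cells and purified sensor to their respective open states, read values off the titration curve, with higher donor/acceptor emission meaning higher NADPH/NADP+, and report the mean and spread across the three days.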